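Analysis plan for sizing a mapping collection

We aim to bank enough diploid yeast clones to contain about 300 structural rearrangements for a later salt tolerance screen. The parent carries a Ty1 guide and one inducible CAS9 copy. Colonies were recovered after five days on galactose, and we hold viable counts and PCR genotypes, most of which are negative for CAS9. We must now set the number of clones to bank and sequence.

We will count CAS9-negative clones as productive members of the collection. Cutting probably drove their loss of the gene, so treating them as unaltered would understate our yield. We will also allow no extra yield for the five days, since cells that continue cutting mostly die. Assuming about three alterations per clone, as after a short pulse, with half being structural, we need 300 / 1.5 = 200 clones. Because this assumption has limited support, we will revise it after sequencing a pilot set, tallying aneuploidy and the selected CAS9 losses separately.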